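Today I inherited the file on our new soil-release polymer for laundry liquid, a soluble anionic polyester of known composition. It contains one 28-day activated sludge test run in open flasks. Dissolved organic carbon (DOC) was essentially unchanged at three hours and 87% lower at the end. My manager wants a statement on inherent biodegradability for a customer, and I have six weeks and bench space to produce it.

The file shows that carbon left solution, but not where it went. A polyester can pass the three-hour check and later shed fragments that stick to sludge or glass. For now I can write only: "DOC removal was 87% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

What I need most is oxygen uptake and DOC from the same bottles.

1. I will aerate fresh sludge overnight and wash it. The working range is 100–500 mg/L solids, at 2.5–4 mg per mg test carbon. I will use 110 mg/L solids and 40 mg/L carbon.
2. I will prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps, including blanks, reference controls and toxicity controls.
3. The headspace must cover the polymer's full oxygen demand plus about 1–1.3 mg O₂ per mg solids, which my blanks will confirm.
4. I will incubate for 28 days in darkness at a constant 23 °C, measuring initial and final DOC.
5. Oxygen consumed in grams is 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
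6. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.

I will accept the run if the reference reaches 60% within 14 days, blanks consume at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. High blanks would mean reducing the loading.

Oxygen should trail DOC modestly, because some carbon becomes biomass. If the gap is much larger and oxygen is below 60%, I will conclude from oxygen, then test suspect monomers and analyse residues. Evidence for this overestimate is thin, so no correction factor can replace the measurement. My statement will also say that the modified test is not standardized and cannot prove that every constituent degrades.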